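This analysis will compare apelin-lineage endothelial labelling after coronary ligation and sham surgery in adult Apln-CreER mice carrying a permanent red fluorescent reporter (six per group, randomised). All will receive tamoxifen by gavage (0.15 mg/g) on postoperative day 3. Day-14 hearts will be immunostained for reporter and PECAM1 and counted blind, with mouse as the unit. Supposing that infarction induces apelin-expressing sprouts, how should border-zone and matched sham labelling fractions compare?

The reporter will mark cells expressing Apln while tamoxifen is active, roughly postoperative days 3 to 5, along with their descendants. That window fits the early angiogenic response to infarction, and the label will remain at day 14 even if apelin expression has subsided.

One concern is recombination without tamoxifen, particularly if injury raises CreER expression. To erase your contrast, leak would have to label much of the normal endothelium beforehand, which is unlikely given the low Apln activity in quiescent adult heart vessels and the usually small leak relative to induced recombination. Any extra leak caused by injury would still reflect Apln activation, so it would blur the timing without changing the direction. A few ligated mice given oil alone would measure it if you want to make a strict claim about the window.

Sham surgery also causes some inflammation, and some resting capillaries express Apln, so I wouldn't expect zero labelling in controls. That background should be modest beside the response at an infarct border, and your matched sham regions account for it.

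You should see a clearly higher fraction of PECAM1-positive endothelial cells carrying the reporter in the border zone than in matched sham myocardium, probably with clusters of labelled vessels near the scar and sparse labelling in shams. Read this as a greater contribution from cells that expressed Apln around the pulse, including their subsequent expansion. It won't count every new vessel, because recombination is incomplete and later sprouts can escape labelling.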